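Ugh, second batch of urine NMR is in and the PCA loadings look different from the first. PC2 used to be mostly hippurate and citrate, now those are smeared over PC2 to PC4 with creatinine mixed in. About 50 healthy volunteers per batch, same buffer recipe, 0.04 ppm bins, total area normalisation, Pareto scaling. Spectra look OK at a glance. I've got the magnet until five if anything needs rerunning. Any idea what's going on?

Most likely nothing is wrong. When PCs explain similar amounts of variance, they readily mix between sets of 50 people. Check in this order:

1. Test for that rotation. Project batch two onto batch one's model, using batch one's centring and scaling. If four PCs capture about as much variance as they do for held-out batch one samples, the structure is much the same. Fit one combined PCA and colour by batch.
2. Overlay citrate (2.5 to 2.7 ppm) and creatinine (3.05 and 4.05 ppm). Small pH or referencing differences push peaks across bin edges. If so, re-reference and align both batches together, or merge those bins.
3. Look for outliers in the scores. One sample heavy in glucose, ethanol or paracetamol metabolites can redirect a PC. Refit without it and try probabilistic quotient normalisation.
4. Compare TSP linewidths, water suppression and acquisition parameters, and rerun any poor spectra.

While you have the magnet, start thawing five batch one aliquots, plus a pooled QC if available, and run them with today's buffer and settings. If they match their originals, an analytical change is unlikely. If not, check the buffer pH and probe temperature, and keep those pairs to estimate a batch correction. Reprocessing can wait until after five.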